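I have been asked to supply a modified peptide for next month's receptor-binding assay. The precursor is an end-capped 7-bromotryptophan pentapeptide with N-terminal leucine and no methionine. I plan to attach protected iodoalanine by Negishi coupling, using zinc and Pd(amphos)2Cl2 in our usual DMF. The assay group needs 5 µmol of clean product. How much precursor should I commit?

Any estimate depends first on the solvent. These 7-bromo pentapeptides dissolve poorly in DMF and often give little product, so committing more could simply waste more. DMSO dissolves them and improves coupling. I will use it neat and anhydrous, despite its reputation for coordinating metals.

I need to degas the peptide solution with argon for 30 minutes. Activated zinc (4.4 equivalents), catalyst (10 mol%) and the solid iodide get 10 minutes under argon, followed by solvent and then peptide. After a 5-minute purge, I seal and stir vigorously at 40 °C for 24–48 hours.

I should expect nearly half of the peptide material to become product and about a quarter to lose its bromine without coupling. Budgeting from conversion would therefore overstate my supply.

Protected iodoalanine can also leave contamination that LC-MS misses. Using two equivalents instead of four, with careful purification, largely removes it at slightly lower conversion.

Allowing for that and for purification losses, I will commit 20 µmol in neat anhydrous DMSO with two equivalents of iodide, and deliver HPLC-purified material checked by NMR.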